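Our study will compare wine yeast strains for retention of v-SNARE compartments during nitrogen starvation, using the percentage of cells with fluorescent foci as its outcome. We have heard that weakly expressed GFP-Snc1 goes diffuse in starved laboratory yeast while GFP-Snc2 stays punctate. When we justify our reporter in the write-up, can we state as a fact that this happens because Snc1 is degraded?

We will not state that, because the cause is unknown. Degradation is only one possibility, alongside sorting, abundance and sensitivity to tagging. We will say that in acetate-starved BY4741 derivatives, weakly expressed GFP-Snc1 turns diffuse while GFP-Snc2 remains on enlarged puncta, so Snc1 alone falsely suggests compartment loss.

Since our strains and stress differ, we will count cells with foci in matched strains carrying each fusion, imaged identically before and during starvation. Should neither retain foci, we will immunoblot before inferring loss. GFP-Snc2 will be our default reporter, with Drs2 identifying the compartments.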